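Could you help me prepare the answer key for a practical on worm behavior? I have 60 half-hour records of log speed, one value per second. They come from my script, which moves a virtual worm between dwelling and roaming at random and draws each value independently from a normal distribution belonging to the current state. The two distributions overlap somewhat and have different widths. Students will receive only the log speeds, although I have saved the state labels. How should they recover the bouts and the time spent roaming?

Use an ordinary two-state hidden Markov model with Gaussian emissions.

With camera tracks, that choice can go badly. Real movement contains outliers even after a log transform, and a Gaussian model can treat one extreme frame as enough evidence to switch states. Student's t emissions, a shared covariance and a fixed switching penalty guard against this. Your script, however, draws every value from a normal distribution, so Gaussian emissions are the correct model. Its occasional extreme values deserve exactly the weight that the Gaussian gives them.

1. Keep the log speeds as they are, and treat each record as a separate sequence with common parameters.
2. Start the two means at the lower and upper quartiles. Start both variances at the overall variance, the initial state probabilities at 0.5, and the switching probabilities at 0.01.
3. Run forward-backward, using the normal density for each state, to obtain the probability w of that state at each second.
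4. Update each state's mean as μ = Σwx/Σw and its variance as Σw(x−μ)²/Σw, where x is log speed. Keep the variances separate, since your widths differ.
5. Update each switching probability as the expected number of departures from that state divided by the expected number of steps starting in it. Update the initial probabilities from the first frames.
6. Repeat steps 3 to 5 until the log likelihood stops rising. Try several starting values and keep the best fit.
7. Call the faster state roaming, and average its probability over time to get occupancy. Use the Viterbi algorithm to mark bouts. A state's mean duration in seconds is one divided by its switching probability.

Finally, compare the results with your saved labels and script settings. Expect most disagreements near bout boundaries and in very short bouts, because the distributions overlap.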